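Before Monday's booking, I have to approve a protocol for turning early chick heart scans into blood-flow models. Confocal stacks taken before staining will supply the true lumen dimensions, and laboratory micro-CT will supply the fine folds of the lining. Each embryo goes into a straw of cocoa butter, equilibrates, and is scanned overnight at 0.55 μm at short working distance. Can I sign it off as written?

Shrinkage during preparation is the familiar complaint, but the confocal stacks already cover overall size. That leaves fine shape, which we intend to read from a yielding surface after prolonged exposure at close quarters. An instrument that warms its subject can create some of the detail that it records, and aligning the frames will not remove that detail.

Our yielding surface is the endocardium. It can fade or blur in such scans, probably because of heat radiating from the source, and warming may add wrinkles to any left by lumen collapse during preparation, which shielding cannot prevent. We would mesh those wrinkles as real folds, and then interpret the shear stresses calculated around them.

I'll sign once the protocol includes reflective Mylar around the straw. My amendment will specify a few close-fitting layers over the heart, anchored outside the scanned volume, and a full turn to prove clearance. After equilibration, the operator should repeat one projection several minutes later, and try further layers or distance if anything has shifted. Meshing can start from an intensity threshold, as the crystalline butter reconstructs smoothly. Because the degree of protection is uncertain, we will still compare each wrapped heart's lumen shape with its confocal stack.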